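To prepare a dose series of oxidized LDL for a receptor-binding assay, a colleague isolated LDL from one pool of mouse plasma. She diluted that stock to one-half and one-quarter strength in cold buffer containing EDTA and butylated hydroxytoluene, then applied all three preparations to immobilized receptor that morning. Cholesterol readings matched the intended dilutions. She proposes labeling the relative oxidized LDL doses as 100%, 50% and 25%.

The amount of oxidized LDL in a sample is approximately its LDL concentration multiplied by the oxidation per unit of LDL. Cholesterol therefore tracks the oxidized dose whenever the second factor stays fixed. It can fail when a drug lowers LDL in a living mouse, because the animal goes on oxidizing what remains, sometimes enough to cancel the decrease. In that setting, oxidized LDL must be measured directly per volume of plasma.

Here the concentration was lowered by diluting a single stock, kept cold with a chelator and an antioxidant and used promptly. Every tube contains the same population of particles, and there is no reason to expect appreciable further oxidation. Relative oxidation per unit is 1, so the doses are 1 × 1, 0.5 × 1 and 0.25 × 1.

Her labels are correct, and the cholesterol readings adequately verify the pipetting. She should subtract the signal from wells without receptor, average the replicates and plot binding against the three relative doses as planned.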